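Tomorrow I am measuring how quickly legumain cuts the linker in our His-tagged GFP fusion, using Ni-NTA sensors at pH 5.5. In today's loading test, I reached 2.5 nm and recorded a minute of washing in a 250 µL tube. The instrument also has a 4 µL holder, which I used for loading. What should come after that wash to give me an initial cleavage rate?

Keep the tube wash, then add a 30-second wash in a fresh 4 µL buffer drop. Replace it with a drop of legumain and fit about seconds 2 to 10.

Staying in tubes would inflate your rate, because mild acid lets uncut fusion slip off the nickel. In the small drop, that net loss all but ceases, so expect a flat baseline after the transfer settles. Any slope in today's tube wash does not carry over and should not be subtracted. The evidence is thin, so confirm flatness with an enzyme-free drop.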